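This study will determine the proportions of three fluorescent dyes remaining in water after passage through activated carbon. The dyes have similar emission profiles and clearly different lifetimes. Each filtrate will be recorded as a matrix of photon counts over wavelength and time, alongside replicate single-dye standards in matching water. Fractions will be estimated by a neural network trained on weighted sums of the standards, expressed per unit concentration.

Small spectral differences among summed standards may not recur in real mixtures, whereas a channel's decay shape is unaffected by errors in its overall height. Global normalization keeps those differences, risking substantial bias that simulated validation would miss. We will therefore divide each channel by its own peak after summation. Dim channels, identified by unstable lifetimes across replicates, will be excluded beforehand to avoid inflating noise. Filtrates will receive the same exclusions and scaling. As this approach has had limited validation, accuracy under both normalizations will be measured using solutions of known composition.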